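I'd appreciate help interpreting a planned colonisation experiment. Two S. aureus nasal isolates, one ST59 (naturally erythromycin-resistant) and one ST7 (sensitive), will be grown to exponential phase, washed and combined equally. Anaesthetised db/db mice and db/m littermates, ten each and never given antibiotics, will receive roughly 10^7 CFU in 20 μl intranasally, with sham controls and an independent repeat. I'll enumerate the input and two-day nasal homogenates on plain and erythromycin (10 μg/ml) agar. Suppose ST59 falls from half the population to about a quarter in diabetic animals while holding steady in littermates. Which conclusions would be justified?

Erythromycin resistance could carry a fitness cost or reduce recovery on selective agar, but either would also lower ST59's share in littermates, where it holds steady. The mice receive no antibiotic, and plating the input checks recovery. Any host-specific cost would still be a real property of this naturally resistant isolate.

Going from 1:1 to 1:3 gives a competitive index of about 0.33, against about 1 in littermates. If that difference is consistent across mice and the repeat, you can conclude that the db/db nose favours this ST7 isolate relative to this ST59 isolate over two days. Extending that to the whole lineages would take more isolates of each.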